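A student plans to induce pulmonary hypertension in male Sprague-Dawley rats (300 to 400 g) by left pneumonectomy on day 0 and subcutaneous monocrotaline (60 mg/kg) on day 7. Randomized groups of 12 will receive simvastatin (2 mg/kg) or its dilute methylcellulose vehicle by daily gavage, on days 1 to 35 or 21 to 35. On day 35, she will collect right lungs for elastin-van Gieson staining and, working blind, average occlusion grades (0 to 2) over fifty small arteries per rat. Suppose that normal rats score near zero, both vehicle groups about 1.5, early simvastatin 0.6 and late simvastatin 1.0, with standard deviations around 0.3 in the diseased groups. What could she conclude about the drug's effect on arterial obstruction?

Let's follow the lesion from its cause to its score. Monocrotaline must be activated by liver CYP3A before it injures the remaining lung, which now carries the whole cardiac output. Simvastatin is also a CYP3A substrate, so could early dosing simply weaken the insult? We would need substantial inhibition, which is unlikely from 2 mg/kg of a rapidly cleared drug against 60 mg/kg of monocrotaline. The late group also improves, although its treatment starts two weeks after the injection.

Next the lesions grow, during daily gavage. Handling or methylcellulose might alter their severity, but each drug group has a matching vehicle group. Both vehicle groups score 1.5 despite 35 versus 15 days of dosing, so we have no sign of a meaningful effect.

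Finally, the arteries become grades. The elastin stain marks the internal lamina, letting us distinguish tissue growing into the lumen from the surrounding media, and fifty vessels become one value per rat. With 12 rats per group, the standard error of a difference is about 0.12. The reductions of 0.9 and 0.5 therefore each carry a 95% interval of roughly ±0.25.

She can conclude that simvastatin reduces small-artery obstruction at day 35 in this model, even when started on day 21, and that the earlier, longer course does more. Neither schedule yields normal arteries. We would call the late effect attenuation, since showing regression of existing lesions would require lungs collected on day 21.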